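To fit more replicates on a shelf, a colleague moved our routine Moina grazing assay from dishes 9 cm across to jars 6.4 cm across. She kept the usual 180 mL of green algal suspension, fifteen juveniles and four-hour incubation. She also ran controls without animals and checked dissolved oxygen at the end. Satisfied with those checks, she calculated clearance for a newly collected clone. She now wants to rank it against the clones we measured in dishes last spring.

The same 180 mL stands about 5.6 cm deep in her jars but only 2.8 cm deep in the dishes, so depth over diameter has risen from roughly 0.3 to 0.9. With a change that large, expect Moina to rest about twice as long, swim more slowly and clear less, probably because they encounter less food. The new clone could look like a poor grazer purely because of its container. Her checks were sensible, but this effect occurs even with oxygen and control algae unchanged.

The ranking should wait. The simplest repair is to assay the new clone in the original dishes. If she wants to adopt the jars, she should first run one clone in both shapes together, with about six grazed vessels and six controls of each. Body size, stocking, initial food and stirring must match. Clearance is volume × ln(final control density/final grazed density), divided by animal number and duration. That comparison measures the vessel difference directly. She should not estimate a correction from swimming speed, which only partly accounts for clearance.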